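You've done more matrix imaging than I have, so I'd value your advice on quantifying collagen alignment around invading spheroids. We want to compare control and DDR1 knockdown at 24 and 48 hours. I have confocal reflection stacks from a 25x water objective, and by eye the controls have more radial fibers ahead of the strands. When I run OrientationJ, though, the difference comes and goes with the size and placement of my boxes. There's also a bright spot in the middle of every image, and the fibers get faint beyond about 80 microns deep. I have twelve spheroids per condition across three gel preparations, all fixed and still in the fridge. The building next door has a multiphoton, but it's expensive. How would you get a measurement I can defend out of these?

I'd use the stacks you have and measure fiber angle relative to the spheroid, in regions set by a fixed rule. Box size matters because coherency reports whether fibers are parallel, and radial fibers fan out, so larger boxes can score lower despite good radial alignment.

Outline the spheroid core and mask the cells. Export local orientations from OrientationJ with one tensor window, starting around 2 to 3 µm, and one energy threshold to exclude empty pixels. Calculate each angle to the outward surface normal and average cos(2θ), which gives 1 for radial, 0 for random and minus 1 for tangential. CurveAlign is a good alternative if you prefer boundary-relative angles without scripting.

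Make the primary readout a band 0 to 100 µm beyond the invasion front, all the way around, and plot further bands to show the decay. Separately, compare regions ahead of tips with those between strands, so that fewer strands in the knockdown don't masquerade as weaker alignment per strand. Fix these rules on blinded files, and show that the result survives halving and doubling the window.

The bright spot is almost certainly reflection from the optics, so mask it identically everywhere. Analyze individual slices near the equator at matched depths within the top 80 µm. Reflection misses steeply tilted fibers, so report this as in-plane alignment. Cell-free regions give you a baseline for gel and polarization bias.

Reduce each spheroid to one value, and compare conditions within each gel preparation at each time, showing all three paired differences. Your independent n is three, so emphasize effect size and consistency. If knockdown strands are shorter, also compare strands of similar length, since alignment could follow from invasion.

I'd only pay for the multiphoton if the equators lie too deep or the result stays borderline. Second harmonic imaging works on fixed gels, so keep them in PBS with azide, and one session on a few per condition would provide an independent check.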